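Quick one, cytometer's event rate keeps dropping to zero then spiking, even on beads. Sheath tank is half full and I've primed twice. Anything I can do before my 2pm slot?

That sounds most like a partial clog in the sample probe, or air trapped in the sheath filter, which priming often won't clear. You can try fixing both in about 20 minutes.

First, spend two minutes on air and seals. Bleed the sheath filter, reseat the tank lid and connectors, and check that the waste isn't full or its vent blocked. If your instrument pressurises the sample tube, use a new tube and inspect the O-ring, since a small leak gives the same stop-start pattern.

Then run 10% bleach or the approved cleaner on high for 5 to 10 minutes, followed by warm deionised water for 5 to 10 minutes. Run the unclog or flow cell cleaning routine if there is one.

Retest with fresh, vortexed beads, plotting scatter against time for two minutes. A steady trace with tight CVs means you're ready. If it still stutters, watch the sheath pressure if it's displayed. Fluctuation points to a leak, air or the pump, while steady pressure with little sample being consumed points to a remaining blockage or a bad tube seal.

If a second clean doesn't help, call the facility manager now and ask about another instrument, as the probe or sample tubing may need replacing. Keep your samples cold and dark, and filter them through 35 to 40 µm mesh just before running.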